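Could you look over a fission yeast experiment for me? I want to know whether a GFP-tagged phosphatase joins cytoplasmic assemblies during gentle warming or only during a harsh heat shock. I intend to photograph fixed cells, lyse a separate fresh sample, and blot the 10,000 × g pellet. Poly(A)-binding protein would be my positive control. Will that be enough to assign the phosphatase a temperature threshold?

An unfixed pellet cannot set that threshold, even with a working marker. In budding yeast at 37°C, Tpk3-GFP shows foci in fixed cells, yet is enriched in pellets only if crosslinked before lysis. Pab1 is enriched without that help. Your organism and protein may behave differently, so use the budding yeast recipe as a starting point for a paired test.

Divide every culture after treatment, including an unheated one. Leave half unfixed. Give the rest 1% (v/v) formaldehyde for 1 hour in ice water, followed by 0.1 M glycine. Wash and lyse, then spin at 2,000 × g to clear and 10,000 × g to pellet, each for 10 minutes at 4°C. Compare heated and unheated pellet-to-supernatant ratios, checking that pyruvate kinase remains soluble.

Stay with unfixed lysates wherever they detect enrichment, and report both preparations elsewhere. Because fixation could itself produce clusters, also view heated and unheated cells alive at their treatment temperatures, then fix and reimage with unchanged settings. Claim recruitment under gentle warming if it induces foci before fixation.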